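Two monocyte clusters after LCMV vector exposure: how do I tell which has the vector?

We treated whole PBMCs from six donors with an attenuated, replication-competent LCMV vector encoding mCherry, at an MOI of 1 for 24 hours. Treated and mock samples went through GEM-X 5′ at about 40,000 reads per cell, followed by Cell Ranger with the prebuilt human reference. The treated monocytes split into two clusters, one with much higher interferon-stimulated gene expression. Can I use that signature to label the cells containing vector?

You can look for the vector RNA directly, and it is probably already in your FASTQ files. An interferon signature is a poor substitute because neighboring cells respond too.

People often skip this because LCMV transcripts have no poly(A) tail, and they assume an oligo-dT library cannot contain them. The unmodified 5′ kit actually picks them up readily, perhaps through internal priming. Your prebuilt reference simply gave those reads nowhere to map.

First, add the vector's NP, GP, L, Z and mCherry coding sequences to the human FASTA. Give each a GTF exon record with gene and transcript identifiers, and run cellranger mkref.

Second, rerun cellranger count on everything, including mocks. Your depth already clears the target of 30,000 reads per cell.

Third, flag cells with at least one count from any added gene. Tabulate flagged cells over total cells by donor and cell type. Something near a third of monocytes is plausible, but the overall fraction will be much lower because whole PBMCs are mostly lymphocytes. Also report depth-normalized NP in flagged cells, since how many cells carry RNA and how much they carry can differ.

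Fourth, make sure the mocks are clean and the signal favors monocytes and dendritic cells. Clean mocks do not rule out RNA leaking from cells in treated samples. Look at those samples' empty droplets and lymphocytes, and increase your cutoff if you find substantial background.

Finally, see where the flagged cells fall in your two clusters, and compare flagged, unflagged treated and mock cells within each type. If you later want rare dendritic subsets, enrich for HLA-DR before loading.

I would only consider custom primers if counts stayed poor while flow cytometry showed clear mCherry expression. Bear in mind that the miss rate is unknown and that a flagged cell is not necessarily productively infected. The evidence is also narrow, so do a pilot before relying on this with 3′ chemistry, non-replicating vectors or in vivo samples.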